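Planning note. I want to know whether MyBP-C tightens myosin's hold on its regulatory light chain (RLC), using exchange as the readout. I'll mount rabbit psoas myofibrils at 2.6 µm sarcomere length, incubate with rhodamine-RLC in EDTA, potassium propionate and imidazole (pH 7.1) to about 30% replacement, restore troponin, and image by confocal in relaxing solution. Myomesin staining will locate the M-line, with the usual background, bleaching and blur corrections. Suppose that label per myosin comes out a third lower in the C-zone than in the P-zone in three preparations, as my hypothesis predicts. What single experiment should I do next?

My temptation would be to remove MyBP-C and see whether the dip disappears. Before paying for that, I need to know whether anything else distinguishes these two zones during exchange. Blur from the bare zone should dim the neighbouring P-zone, working against my result, and I am correcting for it anyway. Slow diffusion seems unlikely to carve out a local dip, since RLC is small and a myofibril is only about a micron across.

The buffer is harder to dismiss. It contains no ATP, so exchange happens in rigor, however relaxed the myofibrils are when I image them. At 2.6 µm, each Z-line is 1.3 µm from the M-line, and psoas thin filaments are about 1.1 µm long. Their tips therefore stop roughly 0.2 µm from the M-line, almost exactly where the P-zone gives way to the C-zone. My P-zone heads would be mostly free and my C-zone heads bound to actin. Rigor attachment constrains the lever arms and could plausibly slow exchange by a third without any help from MyBP-C. Three preparations would simply reproduce that geometry.

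The D-zone in my existing images offers a hint, because it overlaps actin but lacks MyBP-C, although the tapering filament ends make it an imperfect reference. Extracting MyBP-C would be incomplete and could disturb other proteins, leaving a persistent dip ambiguous. Adding ATP would not give clean relaxation with EDTA removing the magnesium. Moving the thin filament tips is simpler, and shortening avoids the titin strain of a large stretch.

I will repeat the exchange at about 2.2 µm, where both zones are fully overlapped, with 2.6 µm myofibrils from the same preparation alongside and replacement kept near 30%. If the difference collapses, I will attribute it to actin attachment. If the C-zone stays a third lower, protection by MyBP-C becomes much more credible. I cannot confidently predict which will happen, but I am quite sure the first result alone cannot tell them apart.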